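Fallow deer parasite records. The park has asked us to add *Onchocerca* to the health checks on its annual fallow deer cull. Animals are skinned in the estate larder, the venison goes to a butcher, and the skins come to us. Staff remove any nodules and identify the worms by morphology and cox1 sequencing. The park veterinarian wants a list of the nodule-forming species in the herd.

Inspect each carcass as well as its skin.

1. Attend skinning and label both, because trimming can remove nodules.
2. Search the inner skin and the back and thigh fascia. In red deer, *O. jakutensis* nodules follow the hide while *O. flexuosa* mostly stays on the back muscles, so skins cannot establish its rarity or absence.
3. Identify worms from both surfaces and tabulate species by surface. The red deer evidence is thin, and fallow deer may differ.
4. Mark missed carcasses as unexamined, so nobody reads them as negative.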